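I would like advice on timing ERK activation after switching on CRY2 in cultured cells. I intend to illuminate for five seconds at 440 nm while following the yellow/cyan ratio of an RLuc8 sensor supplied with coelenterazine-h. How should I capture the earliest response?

Five seconds at 440 nm suppresses this sensor's cyan emission for up to two minutes and raises its ratio without any CRY2, imitating early activation. Light absorbed by the substrate perhaps alters the enzyme. Stimulate at 490 nm instead, excluding 440 nm, starting with 100 ms at 55 µW/cm². Give that pulse to cells with sensor and substrate but no CRY2, following both channels from baseline through three minutes afterward. Lower the dose if their ratio moves. Time ERK with a pulse that keeps this control flat and still activates CRY2.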